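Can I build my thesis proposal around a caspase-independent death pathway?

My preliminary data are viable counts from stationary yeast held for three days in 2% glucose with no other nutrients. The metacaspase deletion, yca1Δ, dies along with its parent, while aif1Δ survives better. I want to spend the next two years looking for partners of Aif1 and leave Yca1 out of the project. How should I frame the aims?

A proposal written now could exclude Yca1 from a process in which it matters greatly. Your 2% glucose is 110 mM, whereas killing tends to saturate near 10 mM. Loss of YCA1 can improve survival by close to a thousandfold at the lower concentration while appearing useless at the higher one. Your aif1Δ result offers no reassurance, because that deletion can protect at both. Settle this before writing the aims.

1. Give the parent 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose. Use washed 48-hour cultures at OD600 1.3, with 2% sorbitol throughout, for 72 hours at 37°C.
2. Identify the smallest dose that produces full killing. Plate enough cells to distinguish a true plateau from your detection limit.
3. Run the parent and both mutants at that dose and at 110 mM together. This is the decisive experiment. A shorter exposure to 2% is not an established substitute.
4. If your aims include rescue by nutrients, test them at about 1, 10 and 110 mM, restricting arginine to 1–10 mM. Add glucose-free controls, without rejecting a compound merely for toxicity there.
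5. From colony-forming units (CFU), obtain S = final CFU / initial CFU and protection = log10(S_mutant / S_parent). Put a confidence interval on the difference in protection between doses.
6. Assay the low-dose supernatant to show that the sugar has not run out. Follow up protection with reactive oxygen and propidium iodide staining one hour into exposure.

If yca1Δ protects only in low glucose, frame an aim around its dose-dependent contribution. If it protects at neither dose, your premise is stronger, although wide intervals could still hide a modest effect.

This pattern is documented in just one auxotrophic background, which is why you should check yours. The idea that excess sugar bypasses individual death pathways remains unproven. For now, your preliminary section can say only that no protection by yca1Δ was detected at 2% glucose.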